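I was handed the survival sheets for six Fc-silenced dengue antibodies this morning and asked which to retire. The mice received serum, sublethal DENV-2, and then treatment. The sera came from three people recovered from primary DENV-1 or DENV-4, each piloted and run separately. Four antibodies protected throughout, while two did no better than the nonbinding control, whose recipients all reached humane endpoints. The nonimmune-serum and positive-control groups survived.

The natural first move is to compare survival with the nonbinding control and drop the two failures. Is there any reason to hesitate? There would be if mouse immune serum had driven the disease, since an antibody can lose against that repertoire yet protect against a human one. These sera came from people, though, and the same two candidates failed with all three donors while the controls behaved properly. The ordinary reading stands. I will plot survival by donor, retire those two, and advance the other four.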